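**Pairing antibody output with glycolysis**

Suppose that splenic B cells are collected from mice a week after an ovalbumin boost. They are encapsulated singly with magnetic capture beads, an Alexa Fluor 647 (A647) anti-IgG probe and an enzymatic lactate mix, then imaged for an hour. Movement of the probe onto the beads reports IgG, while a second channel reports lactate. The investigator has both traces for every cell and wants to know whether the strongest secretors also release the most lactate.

Before calculating secretion, compare whole-droplet A647 intensity for live cells with and without the lactate mix. With the mix present, some B cells destroy the fluorescence throughout their droplets, apparently by oxidation. Expect anywhere from a tenth to over half to do so, depending on immunization and timing. Cell-free standards miss this, and the bead-to-droplet ratio can conceal it because both of its terms fall.

Prepare four samples, including your most activated cells:

1. Combine cells, beads and probe without the kit, to establish reference fading and secretion.
2. Give the same cells the complete mix, using neighboring empty droplets as photobleaching controls.
3. Repeat the complete mix with about 10 mM N-acetylcysteine, both as a 30-minute pretreatment and inside the droplets. This scavenger is only diagnostic, since it may alter cells and lactate chemistry.
4. Add lactate to cell-free complete mix, to test the kit reaction alone.

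Image about every ten minutes throughout. From each occupied droplet's overall intensity I, calculate:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Flag losses above the median plus three standard deviations of occupied, kit-free droplets. Inspect these for tracking and stitching errors, and check that the scavenger returns the flagged fraction to baseline.

Report that fraction for every condition, recording those cells' IgG as unmeasurable rather than zero. Simply deleting them favors cells with lower lactate release and, less certainly, higher IgG secretion, distorting the relationship under study. Estimate this bias by comparing secretor frequency and rates among unflagged cells with a parallel kit-free run. If many droplets fade, take population IgG results from that run.

The evidence covers one dye, one kit and mouse B cells. Other combinations may be unaffected, but any replacement dye needs the same live-cell test.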